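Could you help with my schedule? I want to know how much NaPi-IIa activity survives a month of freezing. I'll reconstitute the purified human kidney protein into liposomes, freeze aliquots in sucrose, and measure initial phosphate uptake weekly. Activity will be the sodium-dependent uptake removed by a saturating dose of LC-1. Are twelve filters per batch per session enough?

The count depends on whether one inhibitor can define your activity. It can't if the drug also reaches another process that shapes the readout. Bafilomycin, for instance, is meant to stop lysosomal digestion, but probably also holds proteins in the Golgi, disguising their destination.

LC-1 likewise reaches beyond its label, blocking NaPi-IIb and NaPi-IIc. In vesicles from human kidney, that adds roughly 20–40 percentage points to NaPi-IIa's apparent share, and you would need a third treatment with selective BAY-767. But those transporters must be in the membrane to contribute, and yours contains only purified NaPi-IIa.

So twelve filters will do. Run vehicle and LC-1 in triplicate in both NaCl and KCl, with matched DMSO. Subtract each KCl value, take vehicle minus LC-1 as NaPi-IIa activity, and compare it with that batch's activity before freezing.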